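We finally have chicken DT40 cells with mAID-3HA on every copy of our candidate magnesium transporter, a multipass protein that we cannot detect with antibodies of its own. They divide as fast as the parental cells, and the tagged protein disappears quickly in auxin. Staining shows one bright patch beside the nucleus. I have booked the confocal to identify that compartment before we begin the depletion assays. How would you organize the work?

First make a matching knock-in with just 3HA, and identify the compartment by co-staining those cells. Your bright patch could be fusion protein delayed in the Golgi, with a faint pool elsewhere supporting normal division. Image both lines together without auxin, including endoplasmic reticulum and Golgi markers. If they differ more than sister clones do, provisionally accept the 3HA location and check another tag position. Evidence on how often this happens is scarce. After comparing them, use your present line for depletion, backed by degron-free rescue and an independent knockdown.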